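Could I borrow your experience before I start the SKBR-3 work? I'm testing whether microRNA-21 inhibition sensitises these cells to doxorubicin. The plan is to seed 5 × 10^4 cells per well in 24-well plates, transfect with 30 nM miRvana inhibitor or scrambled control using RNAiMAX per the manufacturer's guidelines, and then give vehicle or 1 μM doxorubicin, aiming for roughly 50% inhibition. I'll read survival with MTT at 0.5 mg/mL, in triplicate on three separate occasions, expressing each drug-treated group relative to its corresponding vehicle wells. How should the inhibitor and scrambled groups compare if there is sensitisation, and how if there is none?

The comparison rests on two ratios: inhibitor plus doxorubicin over inhibitor plus vehicle, and scrambled plus doxorubicin over scrambled plus vehicle. MicroRNA-21 inhibition may reduce growth by itself, which could be mistaken for sensitisation, but this normalisation divides out an independent effect. If the inhibitor alone leaves 80% of the signal and doxorubicin leaves 50%, independence predicts 40% together, which is still 50% of the matching vehicle.

Overgrown vehicle wells could distort those ratios by compressing the denominator. However, the seeding density is roughly 26,000 cells per square centimetre and SKBR-3 cells grow fairly slowly, so a serious plateau is unlikely over a usual three- to four-day experiment. Doxorubicin's colour is also negligible: at 1 μM its peak absorbance is only about 0.01 per centimetre, and it is lower still at the 570 nm used for formazan.

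The design should therefore answer the question as planned. With sensitisation, the inhibitor group will show lower relative survival than the scrambled group, for example 30% against 50%, consistently across the three occasions. With none, both will lie at about the same percentage, near 50% if the dose performs as intended, even if the inhibitor lowers raw absorbance in both its vehicle and drug wells.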